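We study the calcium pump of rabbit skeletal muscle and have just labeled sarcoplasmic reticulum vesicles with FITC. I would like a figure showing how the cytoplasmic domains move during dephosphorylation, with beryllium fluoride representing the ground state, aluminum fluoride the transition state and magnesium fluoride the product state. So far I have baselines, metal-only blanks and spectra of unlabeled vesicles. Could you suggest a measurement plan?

Your transition-state point needs a different technique, such as structure determination. Aluminum fluoride can cause heavy, apparently nonspecific quenching of FITC, which your figure would present as a large domain movement. Metal-only blanks form no fluoride complex, and unlabeled vesicles have no dye to quench, so both can look clean regardless.

For the other states, use calcium-free, potassium-free buffer with 1 mM MgCl₂, exciting at 495 nm and reading at 515 nm. Give one sample 5 mM MgCl₂ and 5 mM phosphate to make true E2P, confirming that it phosphorylates under your conditions. Give a second 1 mM BeSO₄ and 4 mM NaF, and a third 5 mM MgCl₂ and 10 mM NaF. Follow each for at least seven half-times. After correcting for dilution and drift, compute 100 × (plateau − baseline)/baseline and judge each analog against the phosphate response.

This warning comes from gastric H⁺,K⁺-ATPase, and the chemistry is unproven. Test your own system by adding each full mixture to free dye and denatured labeled vesicles while monitoring pH. Any response indicates interference.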